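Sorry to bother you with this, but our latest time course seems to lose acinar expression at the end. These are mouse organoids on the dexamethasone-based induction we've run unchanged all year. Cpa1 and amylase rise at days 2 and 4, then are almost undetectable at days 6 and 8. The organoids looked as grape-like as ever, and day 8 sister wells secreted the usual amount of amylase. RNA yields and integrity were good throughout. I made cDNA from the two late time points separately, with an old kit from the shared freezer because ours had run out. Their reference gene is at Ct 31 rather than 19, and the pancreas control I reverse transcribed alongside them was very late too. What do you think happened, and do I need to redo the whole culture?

The reverse transcription almost certainly failed with the old kit, and you don't need to redo the culture. A 12-cycle shift means roughly 4,000-fold less template, and your pancreas control suffered too. Normal secretion and morphology suggest the cells were fine.

Remake cDNA from your stored RNA with a fresh kit, doing all time points together with equal input, plus the pancreas and a no-RT control. If RNA is scarce, try the pancreas first. The reference should return to about Ct 19. Should only the late samples still lag, clean up their RNA to remove possible inhibitors and repeat.

Discard the current day 6 and 8 values, since normalization can't rescue them, and flag that kit for its owner.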